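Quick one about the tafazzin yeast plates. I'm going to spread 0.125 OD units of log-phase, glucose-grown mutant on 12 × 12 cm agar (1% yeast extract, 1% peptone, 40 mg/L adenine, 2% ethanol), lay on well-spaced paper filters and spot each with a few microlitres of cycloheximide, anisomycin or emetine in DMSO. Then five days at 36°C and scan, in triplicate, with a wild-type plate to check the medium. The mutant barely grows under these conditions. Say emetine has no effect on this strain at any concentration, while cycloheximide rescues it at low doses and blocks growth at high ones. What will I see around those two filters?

Each filter creates a concentration gradient, highest at the paper and falling outward. The inoculum is roughly a few million cells, enough to give a faint, even background where the mutant barely grows and a visible lawn wherever it is rescued. Residual growth on glucose reserves may add a little haze, but this will occur across the plate.

DMSO diffuses too, and could inhibit or otherwise alter growth if it remained at percent levels. A few microlitres spreading into just the nearest millilitre of agar gives a few tenths of a percent, and dilution continues over hours while growth takes days. Any solvent effect should therefore be brief and confined to the filter edge. It is unlikely to produce a broad zone of growth or clearing, and the emetine filter, carrying an inactive drug in the same solvent, effectively shows what DMSO does alone.

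The cycloheximide dose affects the geometry. Too little would leave no inhibitory centre, while a very large amount could push the rescue zone towards neighbouring filters. With well-spaced filters and a loading that reaches inhibitory levels, the gradient must pass through the rescuing range farther out. Continued diffusion will soften the boundaries without removing that order.

Around cycloheximide, the expected pattern is a clear inner zone, surrounded by a ring of denser growth that fades outward into the weak background lawn. The inner clearing may be subtle against so faint a background, making the ring the conspicuous feature. Around emetine, the same faint background should run right up to the filter, with neither a growth ring nor an inhibition zone.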